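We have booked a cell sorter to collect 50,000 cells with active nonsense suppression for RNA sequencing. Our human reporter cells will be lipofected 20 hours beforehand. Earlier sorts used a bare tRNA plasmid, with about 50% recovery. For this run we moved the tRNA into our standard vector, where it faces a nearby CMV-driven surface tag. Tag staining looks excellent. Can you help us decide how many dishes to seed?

Your earlier yields may badly overestimate this sort. The tag is a strong Pol II unit, and sharing a plasmid with it can leave the Pol III tRNA gene effective in severalfold fewer cells. Facing the genes toward each other offers no protection, and good staining or bright reporter cells cannot exclude the problem.

I would return to the bare plasmid and co-deliver a tag-only vector. Before the booking, test that mixture against each plasmid alone, your new construct, and a copy with CMV disabled. Use equimolar plasmids and promoterless filler. Count reporter positives among all live cells early and at sorting time. Evidence here is limited, so this also checks that co-delivery retains activity.

Then calculate harvest = target/(positive fraction × recovery), and divide by your cells per dish. If you must seed for the new construct without a pilot, assume a tenth of your former fraction. A former 10%, for example, becomes 1%, raising the harvest from one million cells to ten million. If the tag must stay linked, test a weaker promoter.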